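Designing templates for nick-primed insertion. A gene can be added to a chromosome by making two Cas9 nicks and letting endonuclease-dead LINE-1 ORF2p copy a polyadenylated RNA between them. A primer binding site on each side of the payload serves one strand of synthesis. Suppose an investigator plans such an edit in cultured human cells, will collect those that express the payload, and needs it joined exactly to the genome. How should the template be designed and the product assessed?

Expression does not establish accuracy. At AAVS1 in HEK293T cells, first- and second-strand sites of 13 and 17 nt leave about half of first-strand junction reads with indels, even in sorted populations, while the other end is nearly clean. With both at 30 nt, some four-fifths are clean and efficiency is similar. At 50 nt, efficiency falls. Loci differ in accuracy, and the benefit of length elsewhere is not established. Begin at 30 nt, sequence each junction in independent pools at every target, and keep designs whose indel-free fractions and yield suit the purpose.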